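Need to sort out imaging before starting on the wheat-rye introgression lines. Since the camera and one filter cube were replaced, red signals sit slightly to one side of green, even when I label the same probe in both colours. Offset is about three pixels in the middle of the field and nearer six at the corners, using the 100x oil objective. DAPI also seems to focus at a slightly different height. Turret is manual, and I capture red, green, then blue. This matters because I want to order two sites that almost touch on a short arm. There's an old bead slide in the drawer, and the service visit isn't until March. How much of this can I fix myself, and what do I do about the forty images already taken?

You can fix most of this yourself. The central shift probably comes from the new cube's alignment, and the extra at the corners from chromatic magnification differences. Both are correctable if reproducible.

- Reseat the cube and check that the camera is tight.
- Check that the same beads show in both red and green. Otherwise, buy 0.2 or 0.5 µm multicolour beads.
- Image them ten times, turning the turret in your usual direction. If the offset repeats within a pixel, fit an affine transform in Fiji and test it on your dual-labelled probe.
- If it wanders, turret play is likely. Include beads or a dual-labelled reference probe on each slide, or use a dual-band cube with separately switched excitation.
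- Refocus for DAPI, since a small focus difference is normal.

Take one bead set before touching anything, because that is your calibration for the forty images. Correct copies, provided the offset is reproducible and nothing has moved since. Otherwise, keep them for identifying introgressions and reshoot for order. Never align on the two sites you're ordering.

For that pair, centre the chromosome, swap the probe colours and score about twenty chromosomes lying in different orientations. True order follows the arm, whereas optical shift follows the camera. If the sites still overlap, move to pachytene spreads.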